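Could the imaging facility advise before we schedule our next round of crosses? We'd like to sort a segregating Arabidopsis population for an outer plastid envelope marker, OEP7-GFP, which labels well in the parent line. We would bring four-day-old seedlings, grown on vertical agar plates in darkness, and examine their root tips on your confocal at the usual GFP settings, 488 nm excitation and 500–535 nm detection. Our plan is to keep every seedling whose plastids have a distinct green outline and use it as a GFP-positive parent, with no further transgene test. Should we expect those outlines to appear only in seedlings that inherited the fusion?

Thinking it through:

Could anything else draw a green ring around a root plastid? I first think of chlorophyll. Dark-grown roots have essentially none, and it emits in the red. What about protochlorophyllide? It builds up in darkness, but mainly in the cotyledons. It also emits above 600 nm, far outside your window.

Are there native green signals? Yes, flavins and some wall compounds can show up with 488 nm excitation. Would they resemble the marker? I doubt it. Flavins should give a diffuse or punctate signal. Walls outline whole cells, and they are only weakly lignified at the tip. Carotenoids can glow faintly, but I expect little from them in a dark-grown root. Could starch mislead me? Columella amyloplasts hold large grains that exclude background fluorescence. That might give a faint halo. It should not match the crisp rim of a marker that labels well.

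Could a seedling carry GFP without carrying the gene? A little parental protein or RNA might reach the young embryo. But embryo growth, seed maturation and four days of root growth should dilute and degrade it. I also don't expect a membrane-anchored fusion to pass between neighbors on a plate.

Could I miss true carriers? Yes, through silencing or weaker expression from a single copy. That would cost you some usable seedlings. It would not put noncarriers among the parents you keep. Would an outline prove homozygosity? No, but you only asked for GFP-positive parents.

So yes, I expect distinct plastid outlines only in seedlings that inherited the fusion, and I am quite confident of that. Schedule the crosses and sort as planned, with no further transgene test.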